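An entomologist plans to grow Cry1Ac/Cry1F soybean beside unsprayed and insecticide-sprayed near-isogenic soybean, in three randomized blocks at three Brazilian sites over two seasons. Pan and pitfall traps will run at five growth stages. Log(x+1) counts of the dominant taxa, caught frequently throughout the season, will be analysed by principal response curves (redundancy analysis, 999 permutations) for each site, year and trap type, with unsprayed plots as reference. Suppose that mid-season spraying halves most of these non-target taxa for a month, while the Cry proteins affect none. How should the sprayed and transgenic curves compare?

I'll start with the size of the signal. Halving a catch from 20 to 10 changes its natural log(x+1) by about 0.65, and halving it from 4 to 2 changes it by about 0.51. For frequently caught taxa, the added one therefore costs little. Most taxa also move together, which is the kind of pattern that the first response curve captures well.

Could the linear model distort this? It could if taxa replaced one another so completely that many were absent when the spray acted. But these are dominant taxa caught throughout the season, each site, year and trap type is analysed separately, and the method removes the shared effect of sampling date. A proportional reduction is nearly additive on the log scale, so I see no real difficulty there.

I also wonder whether sampling could miss the effect. Five collections over roughly 100 to 120 days fall about three to four weeks apart, so a month of suppression should cover one or two of them. Missing it would take an unusually long mid-season gap.

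What does run short is the number of permutations. Shuffling whole plots within three blocks gives only 216 arrangements, or 36 distinct groupings once treatment labels are ignored. Requesting 999 cannot bring the exact overall P value below about 0.03, and a real effect may miss 0.05 in an individual analysis. That limits the test without changing the shape of the curves.

I expect the transgenic curve to fluctuate around the unsprayed zero line all season. The sprayed curve should start there, depart clearly at the one or two samplings after spraying, and return as the taxa recover. With the affected taxa given positive weights, that departure will be a dip, corresponding to roughly 0.5 to 0.7 natural log units for a typical affected taxon.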